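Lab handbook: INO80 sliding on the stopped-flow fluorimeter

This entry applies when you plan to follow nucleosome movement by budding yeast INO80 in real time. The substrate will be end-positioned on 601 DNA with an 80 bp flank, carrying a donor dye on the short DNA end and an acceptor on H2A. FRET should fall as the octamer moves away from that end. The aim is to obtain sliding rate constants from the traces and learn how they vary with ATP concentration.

Build the labeled nucleosomes with yeast H2A, H2B and H3, even if labeled Xenopus octamer is already available. The enzyme slides yeast nucleosomes roughly fiftyfold faster at 10°C and also faster at 30°C. That difference belongs to the reaction, so an optical readout inherits it just as a gel does.

1. Put the acceptor on yeast H2A and refold it with yeast H2B, yeast H3 and H4. Xenopus H4 is acceptable, since the mixed octamer gives rates within twofold of an entirely yeast one.

2. Do not save effort by reusing labeled frog H2A–H2B with yeast H3. The yeast dimer and yeast H3 are each worth about sevenfold, and their effects multiply, so that shortcut leaves the rate several times too low.

3. Assemble on the donor-labeled DNA by salt dialysis and inspect the product on a native gel. Free DNA and incomplete particles contribute fluorescence that complicates the trace.

4. Load enzyme and nucleosomes in one syringe and ATP with magnesium in the other. Aim for 40 nM INO80 and 10 nM nucleosomes after mixing, so that excess enzyme gives a single turnover.

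5. Begin at 10°C with 1 mM ATP, where the change is easier to follow. If you work at 30°C, record densely from the moment of mixing, because sliding is nearly complete within seconds.

6. Record a shot without ATP. This reveals bleaching or drift that could be mistaken for movement.

7. Fit the decay to E(t) = E∞ + ΔE exp(−kt), where E∞ is the final FRET and ΔE the amplitude. Inspect the residuals, and add a second phase only if they require it.

8. Repeat across your ATP range with the same temperature, buffer and yeast-histone batch, so that only ATP varies. Plot k against ATP concentration and report the histone composition with the curve.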